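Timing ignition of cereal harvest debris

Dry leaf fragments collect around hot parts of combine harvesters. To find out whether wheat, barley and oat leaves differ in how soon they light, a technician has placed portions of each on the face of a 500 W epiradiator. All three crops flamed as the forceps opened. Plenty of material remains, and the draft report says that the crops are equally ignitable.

**Probable cause:** Direct contact heats thin leaves so rapidly that any differences vanish into the handling time. The result cannot show that the crops are equal, and neither a high-speed camera nor further portions is likely to separate them.

**Correction:** Lift the samples off the hot surface. Clamp wire mesh with 2-mm openings roughly 1 cm above it, and look for a thermocouple reading of 370–400 °C there before loading. Keep air rising steadily at 0.1 m/s. Cut leaves to 2 cm and weigh out 0.2 g, because less may not light and more makes pile height matter. Time the first flame from video at 25 frames per second.

**If trouble persists:** These starting values have not been widely verified, so test your thinnest, driest leaves and your thickest, dampest ones. Widen the gap if flames are still immediate, and narrow it if leaves char without flaming. Once both extremes flame after a clear wait, probably a second or several, rerun every crop at that one height and revise the report.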